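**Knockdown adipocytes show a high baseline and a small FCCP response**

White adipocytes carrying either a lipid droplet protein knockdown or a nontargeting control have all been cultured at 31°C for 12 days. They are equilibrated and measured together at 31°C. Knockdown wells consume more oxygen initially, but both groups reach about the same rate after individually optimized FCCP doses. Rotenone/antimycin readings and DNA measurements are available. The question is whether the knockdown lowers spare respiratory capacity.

**Assessment:** Similar peaks deserve suspicion when adipocytes adapted to 31°C are tested at 37°C, because warming can obscure their advantage in maximal respiration over warm-grown cells. Here, both groups stayed at 31°C from culture through measurement. There was no warming to obscure anything, and the standard comparison applies.

**Action:** Calculate three values for every well:

1. Basal respiration equals the initial rate minus the rotenone/antimycin rate.
2. Maximal respiration equals the peak FCCP rate minus the rotenone/antimycin rate.
3. Spare capacity equals maximal respiration minus basal respiration.

Scale each value to the well's DNA content to allow for differences in cell number. Then compare knockdown with control across independent cultures, giving the uncertainty of each difference.

**Interpretation:** If basal respiration remains higher and the maxima remain close, conclude that the knockdown leaves less spare capacity at 31°C. The cells are using a larger share of a similar maximum. State the temperature with the result. Adding a 37°C assay is unnecessary for this question.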